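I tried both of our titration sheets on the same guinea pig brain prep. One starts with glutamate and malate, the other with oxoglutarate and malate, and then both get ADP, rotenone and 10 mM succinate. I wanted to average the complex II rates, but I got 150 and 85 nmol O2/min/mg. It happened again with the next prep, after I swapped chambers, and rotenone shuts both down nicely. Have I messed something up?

Probably not, but don't average them. A difference that survives a new prep and a chamber swap is most likely a real effect of the starting substrates, which are still there when you add succinate.

The likeliest cause is oxaloacetate, a potent complex II inhibitor that forms from malate during the ADP step. Glutamate removes it by transamination to aspartate, whereas oxoglutarate pushes that reaction the other way. Rotenone doesn't stop transamination or promptly release what is already bound, so complex II stays partly inhibited. Oxoglutarate and malate can also interfere with succinate transport, so check that both sheets use the same malate concentration. A less likely cause is an acidic oxoglutarate stock, which you can exclude by measuring the chamber pH after a run.

On the next prep, run both sheets plus a reference with no glutamate, oxoglutarate or malate. For that one, add 0.5 µM rotenone and 10 mM succinate, wait a few minutes, then add your usual ADP. I'd expect it to come out near or above 150, but if it's lower, add glutamate, since rotenone alone may leave some inhibition. At the end of the oxoglutarate run, add 10 mM glutamate and watch for five to ten minutes. A rising rate supports oxaloacetate, although no rise doesn't exclude it, because the oxoglutarate still opposes its removal. If it stays low, try another 10 to 20 mM succinate, which helps overcome competition at either the carrier or the enzyme.

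For complex II capacity, I'd use the glutamate sheet and subtract the rate left after antimycin A. That also gives you both complexes from one chamber. If it falls short of the reference, lower malate to 0.5 mM or measure complex II separately. Report your existing rates separately by substrate, treating 150 as the better estimate. Don't compare groups on the oxoglutarate sheet's succinate rates or convert them with a fixed factor, because the suppression can vary between groups and hide a real difference. That sheet is still fine for measuring oxoglutarate-supported respiration before rotenone.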